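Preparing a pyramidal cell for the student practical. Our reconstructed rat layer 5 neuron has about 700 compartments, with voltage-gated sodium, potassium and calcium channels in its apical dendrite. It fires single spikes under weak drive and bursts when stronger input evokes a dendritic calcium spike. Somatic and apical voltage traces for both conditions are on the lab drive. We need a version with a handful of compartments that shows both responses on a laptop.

1. Keep the soma and merge the dendrites into three cylinders in series, each with radius √(Σrᵢ²) and length Σ(lᵢrᵢ)/Σrᵢ over its branches. This conserves axial resistance but shortens the tree, which can abolish pyramidal bursting. (Purkinje models lose tonic firing instead.)
2. Insert one long, thin cylinder between soma and chain, carrying the dendritic channels and passive properties. The two spike generators need separation, and extra calcium conductance may not compensate for a short trunk.
3. Calculate C as original over reduced dendritic area, counting the new cylinder. Multiply dendritic capacitance, calcium shell depth, and channel, pump and exchanger densities by C to make up for the missing membrane.
4. Spend most of your effort on that cylinder's length. Start at a few hundred micrometers, using your own axial resistivity and updating C each time. If bursts are missing, search in both directions, because excessive length also removes them.
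5. Accept a length only when single spiking and bursting both match the saved somatic and apical traces. This check matters because the remedy rests on one hand-tuned Purkinje model.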